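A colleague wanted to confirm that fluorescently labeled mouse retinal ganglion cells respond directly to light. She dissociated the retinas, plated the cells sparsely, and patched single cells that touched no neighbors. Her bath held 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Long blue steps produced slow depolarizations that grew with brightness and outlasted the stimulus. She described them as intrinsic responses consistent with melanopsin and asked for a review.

Her interpretation is sound. The reason to hesitate over these three drugs applies to intact retina, where cones still contact OFF bipolar cells and those cells still contact ganglion cells. There, 40 μM DNQX may spare enough kainate receptor activity to give a small, maintained hyperpolarization in light and a burst when darkness returns. The evidence is limited and varies among laboratories, so anyone using flat mounts should test for it by comparing membrane voltage with and without the GluK1 antagonist ACET at 1 μM.

In her dishes, dissociation has removed that circuit. A solitary ganglion cell receives no bipolar synapses, and it has no gap junctions through which a neighbor could relay a response. Her conclusion therefore does not depend on how completely DNQX works, and she has no need to repeat the experiment with ACET.

She should proceed with the ordinary analysis, measuring late depolarization relative to the dark baseline at each intensity and reporting how slowly it fades. The description of the responses can stand as written.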